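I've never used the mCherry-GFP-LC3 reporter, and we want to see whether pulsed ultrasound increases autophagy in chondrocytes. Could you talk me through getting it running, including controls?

I'd make a stable, low-expressing population by lentivirus, since chondrocytes transfect poorly and transfection itself induces autophagy. Acid quenches GFP but spares mCherry, so autophagosomes appear yellow and autolysosomes red only.

Transduce early-passage cells overnight with 4 to 8 µg/mL polybrene, trying MOIs of 5, 10 and 20. Select or sort for modest expression, because bright cells form aggregates, and allow a week's recovery. If your primary cells dedifferentiate too quickly, use adenovirus and image at 48 hours.

Compare sham and ultrasound, each with vehicle or 100 nM bafilomycin for the final two hours. Include 250 nM Torin 1 for two to four hours as a positive control, plus untransduced and single-color cells for microscope setup. Get Torin working first: it should increase red puncta, while bafilomycin should shift them toward yellow.

A common ultrasound starting point is 1.5 MHz, 30 mW/cm² and 20% duty cycle for 20 minutes, with imaging at 2, 6 and 24 hours. Check medium temperature, and keep shams on a separate plate because sound spreads between wells.

Image live by confocal with constant settings, since fixation can restore quenched GFP. Count puncta blind in about 30 cells per condition across three independent experiments, ideally separate donors. More red puncta indicate increased flux, whereas more yellow alone could mean blocked clearance. Confirm with LC3-II blots with and without bafilomycin.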